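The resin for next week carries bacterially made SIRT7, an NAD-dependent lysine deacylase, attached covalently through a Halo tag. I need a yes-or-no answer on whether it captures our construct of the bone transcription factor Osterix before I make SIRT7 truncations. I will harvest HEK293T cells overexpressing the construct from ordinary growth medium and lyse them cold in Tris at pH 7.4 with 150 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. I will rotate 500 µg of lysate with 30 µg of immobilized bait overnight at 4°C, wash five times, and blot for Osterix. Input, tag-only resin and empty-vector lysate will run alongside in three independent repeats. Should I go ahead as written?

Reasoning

An Osterix band in the material recovered from the resin will count as a yes, so I first ask what else could put it there. An antibody reacting with bait or a bacterial contaminant would also give a band with empty-vector lysate, and covalent attachment keeps most SIRT7 out of the eluate anyway. Osterix sticking to the beads or Halo overnight would show up on tag-only resin. Both possibilities are covered.

Could a real interaction be missed? Halo-SIRT7 is roughly 80 kDa, so 30 µg is about 0.4 nanomoles, or several hundred nanomolar if the volume is around a milliliter. With overexpressed prey and a sensitive blot, only a small fraction needs to survive washing. Cold buffer with physiological salt and nonionic detergent is well suited to preserving such binding.

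Because SIRT7 is an enzyme, I also wonder whether capture needs added NAD or a specially modified Osterix. Sirtuins can generally bind acylated substrates before NAD, and scarce cofactor limits turnover, so its omission should not promote release. Osterix made in human cells can acquire ordinary modifications, and contact between two proteins can extend well beyond a single lysine. I see no specific reason to require cell stimulation or bait made in mammalian cells.

Finally, both proteins associate with nucleic acids, and some Osterix may stay with the chromatin during lysis. The input lane will show whether enough became soluble. A lysate component could help connect the two proteins, but that would matter for a claim of direct contact. The present question is only whether this bait captures this construct, and truncations can then identify the region that capture requires.

Yes, go ahead as written. I am reasonably confident that the experiment will give an interpretable answer, and reproducible enrichment over tag-only resin across the three repeats is enough to justify making the truncations.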